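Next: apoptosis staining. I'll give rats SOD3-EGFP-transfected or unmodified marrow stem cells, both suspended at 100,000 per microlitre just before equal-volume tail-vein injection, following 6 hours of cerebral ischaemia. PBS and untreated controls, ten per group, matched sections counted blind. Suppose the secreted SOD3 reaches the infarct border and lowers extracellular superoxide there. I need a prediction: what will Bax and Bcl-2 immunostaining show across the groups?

Ischaemic injury generally raises Bax relative to Bcl-2 in the stressed tissue bordering an infarct. Given that SOD3 arrives and lowers superoxide there, trapping of injected cells in the lungs does not undermine the prediction. The question is whether an extracellular enzyme can shift these intracellular proteins. It plausibly can, because removing superoxide preserves nitric oxide, limits peroxynitrite formation and reduces vascular and inflammatory injury, all of which lessen pro-apoptotic signalling.

Dismutation does produce hydrogen peroxide, which can enter cells. To reverse the benefit, the extra peroxide would have to overwhelm peroxiredoxins, glutathione peroxidase and catalase. Much superoxide becomes peroxide anyway, and viable border tissue retains these defences, so reversal is unlikely.

Six hours of ischaemia also leaves a large core and limited salvageable tissue in a rat. This restricts the size of any rescue, but delayed apoptosis continues at the margin for days, leaving cells able to respond. Counts should come from that border, since necrotic core may stain poorly for both proteins.

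The likeliest result is that the SOD3-EGFP group shows the fewest Bax-positive cells, the most Bcl-2-positive cells and the lowest Bax to Bcl-2 ratio. PBS and untreated rats should resemble each other, with the highest Bax and lowest Bcl-2. Unmodified stem cells should fall between them through their own paracrine effects, although their difference from controls may be modest. With cell doses matched, the comparison between the two cell groups shows the added benefit of the modification.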